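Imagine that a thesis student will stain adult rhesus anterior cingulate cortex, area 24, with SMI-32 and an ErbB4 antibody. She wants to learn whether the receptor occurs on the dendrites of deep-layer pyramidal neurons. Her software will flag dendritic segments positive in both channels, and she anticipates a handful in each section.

**1. Would the flagged segments demonstrate pyramidal expression?**

They would not. Some large multipolar ErbB4 cells in area 24 have SMI-32-positive dendrites, and the software would flag those too. A handful of segments could all belong to such cells.

**2. What evidence should she add?**

She needs both morphology and an independent principal-cell marker. She should follow each segment through a confocal stack, seeking a pyramidal soma with a dominant apical dendrite, and leave untraceable pieces unclassified. On other area 24 sections, she should combine rabbit anti-neurogranin (1:2000) with mouse anti-ErbB4 mAb-77 (3 µg/ml), checking that this weaker receptor stain still reveals the large cells. Finding no overlap there withholds support without excluding expression in every principal neuron.

**3. How should she name the cells she traces?**

Multipolar ones are most likely interneurons, but that name requires GAD67 inside the soma, since atypical or obliquely sliced excitatory cells remain candidates. She should record conflicting checks as unresolved, use "multipolar neurons" when both fail to support pyramidal identity, and use "pyramidal" only when both succeed.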